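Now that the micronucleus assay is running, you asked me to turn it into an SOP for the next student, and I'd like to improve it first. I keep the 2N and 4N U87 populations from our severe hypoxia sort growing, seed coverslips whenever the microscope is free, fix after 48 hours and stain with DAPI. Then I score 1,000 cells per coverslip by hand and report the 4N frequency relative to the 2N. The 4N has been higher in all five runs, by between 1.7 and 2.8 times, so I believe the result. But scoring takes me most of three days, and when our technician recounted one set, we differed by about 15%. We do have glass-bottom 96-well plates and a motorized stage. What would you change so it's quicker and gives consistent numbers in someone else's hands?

I'd automate the scoring, fix the culture age and add a never-hypoxic reference. Cells sorted as 2N after severe hypoxia may come to resemble the 4N over later passages, which could shrink your ratio. Check whether your lower ratios came from later runs.

1. Bank early vials, use a set window such as passages 2 to 5 after sorting, and check every population by DNA flow and nuclear area each run.
2. Seed about 3,000 cells per glass-bottom well, six wells each, and fix at 48 hours. Poly-D-lysine helps U87 stay attached.
3. Include passage-matched, never-hypoxic 2N cells (or parental cells) as the reference, and a positive control, such as 2 Gy irradiation.
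4. Image preset fields at 20x with autofocus, then score with a locked CellProfiler pipeline.
5. Define micronuclei as separate, round and under a third of the nuclear diameter. Validate against two blinded scorers and save example images.
6. Report absolute frequencies alongside each population's ratio to the reference, noting that 4N cells have twice as many chromosomes to missegregate.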